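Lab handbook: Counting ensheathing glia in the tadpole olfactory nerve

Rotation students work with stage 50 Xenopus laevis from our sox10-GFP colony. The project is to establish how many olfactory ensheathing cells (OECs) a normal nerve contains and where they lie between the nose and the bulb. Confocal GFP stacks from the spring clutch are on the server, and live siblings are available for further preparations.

Most people would first count green cells, since Sox10 marks developing OECs in other vertebrates. Here the reporter shows only a few round, mostly superficial cells of unknown identity, even with anti-GFP. Base your count on vimentin instead.

1. Electroporate fluorescent dextran into the nose about three days before fixation, so that axons are visible.
2. Fix for one hour and cut 300 µm horizontal slices to preserve the nerve's depth.
3. Incubate in anti-vimentin (1:250) for two nights at 4°C, because this reveals the wrapping cells. Follow with secondary antibody and a nuclear stain for counting.
4. Reslice full-thickness stacks at anterior, middle, and posterior levels to confirm that processes surround axons.
5. Count fusiform, bipolar cells at all depths, expecting roughly 300 per nerve. Call them putative OECs, since vimentin may also label fibroblasts. Exclude the bulb, where radial glia stain.
6. Record the round green cells separately as "sox10-GFP-positive cells."

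The reporter pattern comes from one line, and other labs' results are mixed, so compare both labels in pilot stacks first.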